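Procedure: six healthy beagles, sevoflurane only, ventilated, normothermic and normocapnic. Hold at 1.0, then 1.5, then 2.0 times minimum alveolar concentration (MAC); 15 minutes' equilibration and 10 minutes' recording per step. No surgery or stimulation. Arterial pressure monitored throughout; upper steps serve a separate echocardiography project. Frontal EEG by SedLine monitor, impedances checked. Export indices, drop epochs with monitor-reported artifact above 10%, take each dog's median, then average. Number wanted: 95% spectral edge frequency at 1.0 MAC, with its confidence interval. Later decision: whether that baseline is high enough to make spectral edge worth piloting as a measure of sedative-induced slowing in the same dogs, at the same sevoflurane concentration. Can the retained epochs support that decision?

SedLine was built for human patients, so the first issue is which outputs carry over to a beagle. Its Patient State Index depends on a proprietary calibration against human anesthetic states. Spectral edge is simply the frequency below which 95% of the analyzed power lies, and needs no such calibration. A different skull and electrode spacing can shape that spectrum, but your pilot would use the same dogs, so this is the relevant baseline for that monitor and placement.

Spectral edge also assumes reasonably continuous EEG. At 1.5 and especially 2.0 MAC, burst suppression could make it misleading, and the monitor might mistake bursts or flat stretches for artifact, so your filter could selectively discard real brain activity. However, your number comes only from 1.0 MAC, where I would expect mostly continuous activity. That step also comes first, so neither deep anesthesia nor any accompanying hypotension can carry over into it.

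Fifteen minutes at a stable end-tidal concentration allows several brain equilibration time constants for sevoflurane. Temperature and carbon dioxide are controlled, and there is no premedication or injectable induction agent to slow the baseline.

Muscle is a closer call, because dogs have substantial temporal muscles near the electrodes, and tonic activity could raise the edge without being flagged as artifact. A sedative could then appear to slow the EEG merely by relaxing muscle. Unstimulated dogs at 1.0 MAC should have little such activity, but the artifact percentage alone does not establish that. The monitor's EMG index lets you check without further recording.

Finally, taking one median per dog limits the influence of stray epochs and correctly makes the sample size six. The 95% t interval will extend about 1.05 between-dog standard deviations either side of the mean. If that deviation were 3 Hz, you would know the baseline to about 3 Hz, enough to distinguish an already slow EEG from one with room to fall. Whether a sedative actually lowers it is the pilot's question.

Yes, the retained epochs can support that decision, so proceed as planned. When exporting, just confirm that EMG is low and the suppression ratio is near zero in the 1.0 MAC epochs.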